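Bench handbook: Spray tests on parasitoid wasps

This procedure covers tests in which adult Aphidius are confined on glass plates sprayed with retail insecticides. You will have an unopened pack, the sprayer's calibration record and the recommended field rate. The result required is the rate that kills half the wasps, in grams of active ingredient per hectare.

The usual practice is to weigh by the label, but true content may be tens of percent higher or lower, which no balance or sprayer check reveals. Data on this are sparse, so test each pack.

1. Assay three representative portions by validated chromatography against a certified standard, checking recovery and agreement. This matters most, because an unnoticed weak pack understates toxicity and a strong one overstates it.

2. Weigh grams of product equal to 1000 × target (g/ha) × batch volume (L) ÷ [deposit (L/ha) × assayed content (g/kg)]. This removes the label from the calculation.

3. Analyse a sample of every stirred solution, taken at loading, to catch settling, breakdown or mixing mistakes.

4. Weigh freshly sprayed discs before, during and after the series, because output can drift. Each µL/cm² represents 100 L/ha.

5. Report measured concentration (g/L) × measured deposit (L/ha), since the plates received that rate. Confirm that the series reaches the field rate.

6. If analysis is unavailable, request the lot's certificate, call the rates nominal and add a higher one to cover a shortfall.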